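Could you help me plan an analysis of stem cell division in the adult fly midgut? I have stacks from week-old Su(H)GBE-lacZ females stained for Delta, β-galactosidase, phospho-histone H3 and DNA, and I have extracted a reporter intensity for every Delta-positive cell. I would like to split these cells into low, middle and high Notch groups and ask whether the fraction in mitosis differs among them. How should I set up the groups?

Change the reporter before making any groups. Stem cells have low baseline Notch activity, but Su(H)GBE-lacZ leaves them at background. You would mostly be ranking noise, and could miss a real relationship with division. Longer exposures are unlikely to help. E(spl)mβ-lacZ generally detects the stem cells, along with a much stronger enteroblast signal.

1. Obtain E(spl)mβ-lacZ, from another laboratory if necessary. Do not substitute m8, which also oscillates in stem cells independently of Notch.
2. Prepare reporter flies, reporter-free flies, and reporter flies carrying Notch RNAi under esg-Gal4 with temperature-sensitive Gal80. Raise them at 18°C and shift adults to 29°C for up to a week. Match temperature across groups and reporter dosage among carriers.
3. Repeat your stain. Identify stem cells as small and Delta-positive, and enteroblasts as their Delta-negative progenitor neighbours, ideally with esg-driven GFP. Both express β-galactosidase, so it cannot define cell type.
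4. Use pilot guts to find settings that separate stem cells from reporter-free background. Add a lower, cross-calibrated exposure if enteroblasts saturate.
5. Measure each cell inside an eroded three-dimensional mask to limit spillover. Corrected intensity equals the cell's mean minus the median of matching reporter-free cells.
6. Plot continuous values beside the controls. Enteroblasts should be far brighter than stem cells, and Notch RNAi should bring stem cells close to background. Because knockdown also removes bright enteroblasts, check that normal stem cells without a bright neighbour carry signal.
7. Once these checks pass, model phospho-histone H3 status against corrected intensity by logistic regression, with gut as a random effect. Use your three groups for display.

The evidence for this reporter is qualitative, so do not assume that twice the intensity means twice the activity. β-galactosidase is also stable, which means that any association links mitosis to accumulated transcription rather than to signalling at that moment.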